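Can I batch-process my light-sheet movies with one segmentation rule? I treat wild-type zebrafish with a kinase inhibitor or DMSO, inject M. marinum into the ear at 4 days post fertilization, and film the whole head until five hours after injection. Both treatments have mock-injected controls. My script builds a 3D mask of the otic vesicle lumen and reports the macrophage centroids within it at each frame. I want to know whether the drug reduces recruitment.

Enlarge the mask first. A lumen count works on day 3, but by day 4 macrophages enter less readily and cluster outside, so your script could miss a drug effect. The evidence is qualitative, so watch several movies to confirm this.

Add a shell around the vesicle, extending to the distance where macrophage density in infected DMSO larvae falls to that in their mocks. Lock that thickness before comparing treatments. Export lumen and shell counts separately, analyze their sum, and subtract each treatment's mock mean from its infected mean at each time point.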